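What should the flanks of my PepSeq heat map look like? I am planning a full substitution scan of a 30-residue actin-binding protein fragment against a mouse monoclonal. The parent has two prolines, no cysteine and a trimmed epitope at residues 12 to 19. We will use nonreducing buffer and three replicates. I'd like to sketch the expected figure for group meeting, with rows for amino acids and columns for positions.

Best answer: Your sketch depends on whether the parts of a molecule outside its binding site can be treated as inert. In an assay that counts recovered molecules, they cannot. Surroundings influence recovery, and a particular building block may have a similar effect wherever it appears. On your map, effects of position will form columns, while an effect of the introduced residue will form a row. Someone expecting blank flanks could mistake either that row or scattered weak cells for an extended epitope.

Draw a depressed cysteine row running through both flanks. You might expect it to be brighter because dimers bind bivalently, but in PepSeq a lone cysteine tends to reduce enrichment. This is the default expectation from limited evidence, and the suggested disulfide explanation is untested. Draw the other flanking rows as patchy, with some cells well above wild type, some well below, and no consistent direction for any residue.

Leave the depth of the cysteine row unspecified until you have data. Then divide each flanking cysteine variant's Z by wild-type Z and take the median. Use the spread of the other flanking variants to show what context alone can do, and mark a column as critical only when most of its substitutions abolish binding.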